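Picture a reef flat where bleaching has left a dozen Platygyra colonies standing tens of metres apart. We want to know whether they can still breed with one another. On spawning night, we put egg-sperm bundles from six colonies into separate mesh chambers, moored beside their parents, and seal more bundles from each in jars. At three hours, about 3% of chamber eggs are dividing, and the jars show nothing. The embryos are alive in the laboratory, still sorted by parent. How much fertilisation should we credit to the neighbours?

Genotype the offspring before you credit the neighbours with any. Those eggs went in with their parent's sperm, and Platygyra can self, so the whole 3% could be selfing despite the blank jars. Colonies may differ in self-compatibility, and the barrier seems to weaken as gametes age. Evidence for that delay is thin, so look for it yourselves.

Keep each mother's eggs separate and paired with her own sealed control, and hold washed, sperm-free eggs to test for parthenogenesis. Score everything at three hours and again at six, noting cleavage stage. First cleavage takes one to two hours, so a two-cell embryo at hour six was fertilised at hour four or five. If it was already cut off from outside sperm, suspect selfing.

Now comes the part that settles the question. Take tissue from every donor and nearby gravid colony, and record when each spawned, since only simultaneous spawners are plausible mates. Isolate embryos by the four-cell stage, before they fragment easily, and rear them for about 36 hours. Genotype larvae and adults at several hundred filtered SNPs. Assign paternity with selfing allowed and the mother among the candidate fathers. Allow for genotyping error and unsampled fathers, compare CERVUS with COLONY, and validate on known crosses.

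Then inspect the alleles. An outcrossed larva carries some its mother lacks. A selfed larva has only hers and stays heterozygous at about half her heterozygous loci, whereas a mitotic clone keeps nearly all. Sperm-triggered meiotic parthenogenesis remains hard to exclude.

Finally, multiply total fertilisation by the outcrossed fraction of genotyped larvae. If none of n is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic with few mothers. And if you cannot genotype? Call your 3% an upper bound on outcrossing, and say that it could all be selfing.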